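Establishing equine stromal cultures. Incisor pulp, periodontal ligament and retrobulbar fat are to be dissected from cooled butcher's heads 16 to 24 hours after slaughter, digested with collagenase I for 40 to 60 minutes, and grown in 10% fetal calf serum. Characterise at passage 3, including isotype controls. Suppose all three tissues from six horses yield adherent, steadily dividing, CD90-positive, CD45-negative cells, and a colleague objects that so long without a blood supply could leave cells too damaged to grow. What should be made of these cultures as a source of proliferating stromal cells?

I first ask what collagenase isolation relies on. It is normally applied to fresh tissue, but it only needs some surviving cells that can attach and divide. Stromal cells have modest metabolic demands and tolerate ischaemia well, especially when cooled. A horse's head cools slowly, so the delay may well have reduced the starting yield. To support the objection, though, it would have to leave almost no cells capable of growth, and steady division through three passages in all three tissues from six horses rules that out.

I also wonder about the markers, since the usual panels were developed for human cells and rely on antibodies recognising the antigen. Isotype controls cannot show that a CD45 antibody works in horses, so I would confirm it on equine leukocytes. Still, leukocytes are very unlikely to account for adherent, CD90-positive cultures that keep expanding in ordinary serum medium.

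I would accept these cultures as a workable source of proliferating stromal cells from pulp, periodontal ligament and retrobulbar fat collected 16 to 24 hours after slaughter. The growth itself answers the colleague's objection. Claims of multipotency or equivalence to fresh tissue would need their own tests, but this conclusion depends on neither.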